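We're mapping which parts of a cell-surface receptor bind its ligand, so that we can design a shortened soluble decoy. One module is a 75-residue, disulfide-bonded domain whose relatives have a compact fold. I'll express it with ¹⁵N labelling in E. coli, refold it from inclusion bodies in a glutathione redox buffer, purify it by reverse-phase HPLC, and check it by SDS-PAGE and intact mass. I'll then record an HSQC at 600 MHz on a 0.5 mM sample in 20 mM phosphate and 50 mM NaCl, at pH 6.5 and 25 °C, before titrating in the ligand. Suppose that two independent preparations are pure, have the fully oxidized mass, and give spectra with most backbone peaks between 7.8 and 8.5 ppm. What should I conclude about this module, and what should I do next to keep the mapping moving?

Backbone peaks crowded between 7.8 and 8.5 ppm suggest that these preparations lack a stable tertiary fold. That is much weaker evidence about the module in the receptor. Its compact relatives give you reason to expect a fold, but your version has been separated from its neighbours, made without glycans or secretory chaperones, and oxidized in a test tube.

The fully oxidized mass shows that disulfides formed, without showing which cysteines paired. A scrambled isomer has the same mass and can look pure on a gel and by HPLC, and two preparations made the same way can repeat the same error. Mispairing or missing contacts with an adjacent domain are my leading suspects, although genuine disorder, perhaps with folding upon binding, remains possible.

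All of those explanations assume that the spectrum reports on every residue. What would remain visible if some signals had been lost? At 0.5 mM a folded module could self-associate, broadening its rigid core beyond detection and leaving only mobile residues, whose peaks fall in just this central range. Neither a denaturing gel nor the intact mass would normally reveal that. The spectra therefore cannot yet distinguish an unfolded chain from a folded one that aggregates.

I would settle this before changing the construct or refolding. Compare the peak count with the number of non-proline residues, run size exclusion in the NMR buffer, and repeat the HSQC near 20 μM with many more scans. If it stays crowded, try stepwise additions of a mild detergent such as CHAPS. New, dispersed peaks would favour keeping this preparation, whereas a monomer with a full set of sharp, clustered peaks would send me back to mispairing. For the mapping, add unlabelled module to labelled ligand without detergent, and follow both intensities and shifts.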